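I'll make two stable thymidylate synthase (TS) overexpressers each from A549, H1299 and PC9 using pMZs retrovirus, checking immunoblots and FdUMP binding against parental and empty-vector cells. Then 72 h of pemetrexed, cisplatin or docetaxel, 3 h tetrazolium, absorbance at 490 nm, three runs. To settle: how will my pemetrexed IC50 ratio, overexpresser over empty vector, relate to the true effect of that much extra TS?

Pemetrexed principally inhibits TS, so extra enzyme should raise the concentration needed to starve cells of thymidylate. Immunoblotting and FdUMP binding establish that the added protein is present and able to bind ligand.

Transduction, selection or insertion could alter sensitivity independently of TS. However, empty-vector cells share the procedure, and parental cells reveal its effect. Individual lines may vary modestly, but a misleading result would require similar accidents in two lines across three backgrounds. General changes in growth or death susceptibility should also shift the cisplatin or docetaxel responses. This explanation is therefore unlikely.

Tetrazolium measures metabolism, and arrested cells can remain active, raising the curve's lower plateau. Both sides share this limitation, and it should seriously distort the ratio only if a curve levels off near 50%, which would be visible. Over 72 h, several control doublings normally provide adequate range.

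The ratio should therefore be a fair estimate of the effect of that much extra TS under these culture conditions, without a large systematic bias. Expect pemetrexed ratios above one, with cisplatin and docetaxel ratios near one and empty-vector cells resembling their parents.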